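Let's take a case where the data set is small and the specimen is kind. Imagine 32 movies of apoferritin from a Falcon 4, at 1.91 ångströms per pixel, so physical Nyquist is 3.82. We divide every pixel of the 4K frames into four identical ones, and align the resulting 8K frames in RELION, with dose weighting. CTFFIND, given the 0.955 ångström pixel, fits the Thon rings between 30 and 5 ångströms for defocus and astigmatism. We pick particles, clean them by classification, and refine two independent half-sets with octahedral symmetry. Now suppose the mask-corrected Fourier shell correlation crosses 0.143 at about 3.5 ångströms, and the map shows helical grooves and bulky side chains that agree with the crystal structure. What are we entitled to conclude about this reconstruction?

Consider what one apoferritin molecule experiences. It sits at an arbitrary offset from the pixel grid and drifts during exposure, while dose weighting preserves its fine detail from the frames before damage accumulates. Detail beyond 3.82 Å is recorded in attenuated, aliased form. Splitting pixels adds no information, but combining frames and particles on a finer grid lets that detail reinforce while the aliases average away. You need signal only about 9% beyond Nyquist, where a Falcon 4 still responds usefully, and 32 wide fields can supply thousands of particles with 24-fold symmetry.

Could duplication or masking create the correlation instead? Grid artefacts would have to agree between independently refined, differently oriented particles, which is unlikely, and you have corrected for the mask. Fitting the CTF only to 5 Å is also reasonable, since the fitted defocus and astigmatism predict it further out. At 300 kV, a 100 Å defocus error gives only roughly half a radian at 3.5 Å, and would weaken the signal.

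You can conclude that you have a real reconstruction at about 3.5 Å, modestly beyond physical Nyquist. The grooves and side chains support its correctness, while the FSC supplies the number, since appearance alone would hardly distinguish 3.5 from 3.8 Å.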